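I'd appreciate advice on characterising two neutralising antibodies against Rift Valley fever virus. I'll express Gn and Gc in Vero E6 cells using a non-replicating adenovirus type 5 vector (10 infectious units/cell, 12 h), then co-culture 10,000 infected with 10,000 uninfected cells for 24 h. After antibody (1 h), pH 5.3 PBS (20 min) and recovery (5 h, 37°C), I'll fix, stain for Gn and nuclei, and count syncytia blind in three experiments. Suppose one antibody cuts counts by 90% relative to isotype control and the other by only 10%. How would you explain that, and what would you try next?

Let's start with what the assay asks of an antibody. A virion must attach, be internalised and then fuse in an acidic endosome. Here we put cells next to each other and supply the acid ourselves, so we largely bypass the early steps and test whether Gn/Gc can still drive fusion. Two antibodies can both neutralise while behaving very differently in that test.

Could the syncytia come from something else? The adenovirus vector does not replicate in these cells and is not itself appreciably fusogenic. Gn and Gc mostly reside in the Golgi, but overexpression lets some reach the surface, and 90% inhibition by a specific antibody is good evidence that they drive the fusion we count.

Could we be underrating the second antibody? It might occupy too few sites or fall off at pH 5.3. Low occupancy is unlikely if we dose well above its neutralising concentration, and acid release would probably limit its ability to block fusion in endosomes too. Counts can also hide partial inhibition, since smaller syncytia still count as one each. That is unlikely to explain a gap of 90% against 10%, and we can check it by scoring the fraction of nuclei in syncytia on the same images.

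Our best reading is that the first antibody inhibits fusion, perhaps by stabilising the prefusion Gn/Gc complex or obstructing Gc insertion or refolding. The second has little effect on fusion and probably neutralises at another step, most plausibly attachment. Next we would titrate both and confirm surface binding before and after the acid pulse. We would then measure particle binding to cells in the cold and compare neutralisation with antibody added before or after attachment. We expect the first to remain effective after attachment and the second to lose much of its activity. Epitope mapping would then help explain why.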